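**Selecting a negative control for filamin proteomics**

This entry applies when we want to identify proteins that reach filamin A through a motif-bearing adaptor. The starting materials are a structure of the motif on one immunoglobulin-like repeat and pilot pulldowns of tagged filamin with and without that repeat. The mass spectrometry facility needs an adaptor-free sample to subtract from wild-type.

1. Check whether the repeat adjoins autoinhibitory contacts. If filamin is mostly closed, deleting it may uncover similar sites and recover more adaptor than wild-type, reversing your subtraction.
2. Quantify adaptor per captured bait in at least three pulldowns, because evidence for this effect is sparse. Include tag alone, since masked wild-type may itself approach background.
3. Reject the deletion as a control if binding persists. Destabilising substitutions need the same check, as they can also expose sites.
4. Prefer replacing the adaptor with a verified motif mutant, which should lose binding at every repeat.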